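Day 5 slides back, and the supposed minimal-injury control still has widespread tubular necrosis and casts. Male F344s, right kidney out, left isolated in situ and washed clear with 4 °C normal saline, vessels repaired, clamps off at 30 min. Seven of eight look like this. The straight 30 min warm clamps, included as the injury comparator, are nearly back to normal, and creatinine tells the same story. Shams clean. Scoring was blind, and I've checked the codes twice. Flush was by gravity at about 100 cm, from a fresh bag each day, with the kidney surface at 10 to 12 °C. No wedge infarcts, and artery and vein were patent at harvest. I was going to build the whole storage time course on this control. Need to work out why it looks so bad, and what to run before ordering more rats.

The cold saline washout is the most likely cause. It can leave necrosis through day 5, when the mild injury from 30 minutes of warm clamping has largely healed, so don't treat it as a minimal-injury control. Cooling and ischemia stall the sodium pump, and saline has no impermeant to hold water outside the cells and no buffer. Tubular cells probably swell and compress medullary capillaries, so reflow can be poor despite open main vessels. I believe your slides, but this effect varies between labs and your comparison doesn't yet separate the solution from the flush procedure, so test it.

Next would be the vascular repair, since patency at harvest doesn't exclude narrowing or early spasm. Check Doppler flow after release and look for congestion. Less likely is rewarming during suturing, so confirm that 10 to 12 °C holds until the clamps come off. Your pressure is about 74 mmHg, which is reasonable, and the clean shams and absent infarcts argue against processing artifact or large emboli.

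With the rats you have, run three or four each of cold saline, preservation solution at 4 °C, and surface cooling with the same vessel openings and repairs but no flush. I wouldn't spend rats on saline at 15 °C, since the fluid matters more than its temperature. I'd use whichever of UW or HTK you intend for storage. Phosphate-buffered sucrose, with about 140 mM sucrose, is a good inexpensive alternative. Match volume, temperature and clamp time, and keep UW's potassium out of the circulation by venting it through the vein. Measure creatinine at baseline and on days 1, 3 and 5, because the early peak will give you an answer before histology does, and score necrosis on day 5. If animals are very scarce, start with the preservation solution arm.

If only saline does badly, change solution and carry on. If both flushed groups do, reduce the volume and pressure and check the line for air. If all three do, work on the repair and compare against cooling with clamping alone. Meanwhile, have your existing slides examined for outer medullary congestion, which would support poor reflow.

Hold the time course until the control gives near-sham creatinine and minimal necrosis by day 5. Preservation solution should do less harm than saline but may not beat no flush, so keep sham and unflushed clamp groups in the design.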